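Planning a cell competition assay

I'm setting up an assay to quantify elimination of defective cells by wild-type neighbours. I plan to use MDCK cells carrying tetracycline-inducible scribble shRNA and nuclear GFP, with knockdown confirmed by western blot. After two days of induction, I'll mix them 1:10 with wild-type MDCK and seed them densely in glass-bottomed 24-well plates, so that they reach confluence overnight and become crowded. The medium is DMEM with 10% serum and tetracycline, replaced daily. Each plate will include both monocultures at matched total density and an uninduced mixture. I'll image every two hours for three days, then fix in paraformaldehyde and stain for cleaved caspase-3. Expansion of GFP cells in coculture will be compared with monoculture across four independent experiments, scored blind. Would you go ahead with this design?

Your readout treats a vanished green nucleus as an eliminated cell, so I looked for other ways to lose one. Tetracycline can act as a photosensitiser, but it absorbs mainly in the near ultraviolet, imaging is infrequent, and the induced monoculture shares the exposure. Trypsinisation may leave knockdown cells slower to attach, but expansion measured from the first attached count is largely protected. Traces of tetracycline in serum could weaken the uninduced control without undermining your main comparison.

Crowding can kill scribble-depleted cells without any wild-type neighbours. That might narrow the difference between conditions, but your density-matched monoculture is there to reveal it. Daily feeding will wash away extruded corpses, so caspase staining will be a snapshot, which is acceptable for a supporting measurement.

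Could dense seeding instead protect the losers? That would require a form of competition that crowding switches off. It can happen in differentiating mouse embryonic stem cells, where elimination appears to need extracellular proline, which dense cultures may exhaust. Findings there are mixed, so if you were using those cells I would have you check several densities first.

You are using scribble-depleted MDCK cells, whose elimination is mechanical. They tolerate compaction poorly, and their wild-type neighbours squeeze them until they die or are extruded. Crowding therefore supplies the pressure that you want to study, and the 1:10 ratio ensures that most knockdown cells are surrounded. Sparse seeding would be likely to delay elimination within your three-day window.

I would go ahead as designed, seeding for overnight confluence, feeding daily and comparing GFP expansion with the matched monoculture across your four experiments.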